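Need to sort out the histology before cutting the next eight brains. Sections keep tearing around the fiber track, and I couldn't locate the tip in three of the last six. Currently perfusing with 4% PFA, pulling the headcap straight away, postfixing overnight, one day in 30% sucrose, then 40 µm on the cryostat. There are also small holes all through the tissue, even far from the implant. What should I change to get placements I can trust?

The holes are most likely ice crystal damage from incomplete cryoprotection or slow freezing, and the tearing probably comes from pulling the fiber out of soft tissue. I'd change both steps.

Perfuse with PBS until the outflow clears, then with about 30 to 50 mL of fresh, cold 4% PFA for a mouse. Postfix the head with the implant in place for 24 to 48 hours at 4°C, opening the underside of the skull to let fixative in. Stay nearer 24 hours if you need sensitive immunostaining. Then withdraw the headcap straight along the fiber axis without rocking, so the fixed track keeps its shape.

Move the brain through 15% and then 30% sucrose until it sinks in each, usually two to three days altogether. Blot it, embed in OCT and freeze in isopentane at about -40 to -50°C, or in powdered dry ice. Let it equilibrate in the cryostat at around -20°C for 30 minutes and use a fresh blade.

Keep the 40 µm thickness and cut parallel to the track. Collect every section through the implant region, in order, directly onto charged slides, since floating sections tend to split there. Call the tip at the deepest point of the flat-bottomed track, checking neighboring sections. DAPI usually outlines it, and GFAP helps with faint tracks. Photograph the block face as you approach, so a torn section doesn't cost you the placement.

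Run one spare brain before committing all eight. If holes persist, look at their shape. Ragged, spongy gaps still suggest freezing, whereas smooth, round spaces lined by endothelial nuclei suggest vessels distended by perfusion, so reduce the flow to about 5 mL/min. If any of the eight are already extracted but unfrozen, they will still benefit from the longer sucrose step. Your fallback is to embed in agarose and cut at 50 to 75 µm on a vibratome, which avoids freezing altogether.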